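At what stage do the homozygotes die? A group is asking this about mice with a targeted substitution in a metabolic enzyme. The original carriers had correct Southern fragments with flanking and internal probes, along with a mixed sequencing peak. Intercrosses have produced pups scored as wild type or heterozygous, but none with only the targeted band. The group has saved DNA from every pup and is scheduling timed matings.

The inference of death assumes that homozygotes would lack the normal band. If targeting created a tandem duplication wider than the probed fragments, each targeted chromosome could carry both versions and still pass the original checks.

Let k be the number of targeted chromosomes. Replacement gives 2 − k normal copies and k mutant copies, always totalling two. Duplication gives two normal copies and k mutant copies, totalling 2 + k. Living homozygotes then show both bands and both bases, so they are scored as heterozygotes. Apparent carriers would outnumber wild types 3:1, against 2:1 under lethality, which a few litters cannot distinguish.

Before dissecting embryos, run digital PCR on the saved DNA, with a target common to both versions. Total copies equal 2 × (pup target/reference) ÷ (wild-type target/reference).

If carriers all have two copies, replacement is supported, and a significant shortage of homozygotes justifies timed matings. If they have three or four, the four-copy pups are probably the missing homozygotes. Sequence one's genome, expecting doubled local depth and roughly half mutant reads.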